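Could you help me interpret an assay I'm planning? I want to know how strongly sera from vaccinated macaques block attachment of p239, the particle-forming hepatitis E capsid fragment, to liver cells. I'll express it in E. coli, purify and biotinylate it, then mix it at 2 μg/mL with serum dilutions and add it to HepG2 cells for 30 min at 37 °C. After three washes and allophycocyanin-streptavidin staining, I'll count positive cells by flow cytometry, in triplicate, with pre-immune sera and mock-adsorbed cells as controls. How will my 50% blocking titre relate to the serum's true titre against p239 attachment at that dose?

Your titre is measured with biotinylated particles, so the main question is whether they behave like unlabelled ones. Pre-immune serum cannot cancel a labelling effect, because lost epitopes would matter only with immune serum. However, modest biotinylation modifies a scattered minority of lysines, and each particle displays many copies of its binding surface and epitopes. Shifting the titre severalfold would take extensive modification or aggregation, which is unlikely with light labelling. Unchanged particle size and competition by unlabelled p239 would be adequate reassurance.

Antibodies could also hide biotin from streptavidin on particles that still attach, mimicking blockade. They would need to cover much of the scattered label while sparing attachment, which is unlikely when the dominant epitopes lie on the protruding domain that binds cells.

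Percent positive can lag behind loss of bound particles if every cell is very bright. Comparing it with background-subtracted fluorescence intensity from the same files will show whether your gate is saturated.

With the readout in its responsive range, I expect your titre to approximate the true attachment-blocking titre at 2 μg/mL, roughly within a twofold dilution step, with no correction for biotin. Normalize between matched pre-immune serum and mock-adsorbed cells, and report the particle dose alongside it.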